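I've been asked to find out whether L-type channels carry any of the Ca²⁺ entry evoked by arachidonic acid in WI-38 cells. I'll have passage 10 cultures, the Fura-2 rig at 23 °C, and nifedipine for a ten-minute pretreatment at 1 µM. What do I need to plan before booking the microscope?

That dose of nifedipine raises the Fura-2 signal in these cells by itself. If I pretreat on the bench, I'll take an elevated ratio for rest, and could misjudge block in either direction.

So the camera goes on first. I'll collect two minutes of baseline, then ten minutes in fresh, foil-wrapped drug under my normal illumination, then add arachidonic acid to show that the cells respond. Sister coverslips get vehicle. A rise there means fixing my solvent or perfusion. A rise with nifedipine only, which I expect, means the drug goes.

Next I'll try about 50 mM KCl, swapped for equal NaCl. Any entry gets followed up with an unrelated L-type blocker, which must do nothing alone and reduce both potassium and agonist responses before I believe in a contribution. That pairing isn't proven in WI-38.

RN-1734 and BTP-2 together remove most arachidonic acid-evoked entry here, leaving little for L-type channels if they're selective. If potassium does nothing, I'll use each at 20 µM with Ca²⁺ removal and add-back to pursue TRPV4 and store-operated entry.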